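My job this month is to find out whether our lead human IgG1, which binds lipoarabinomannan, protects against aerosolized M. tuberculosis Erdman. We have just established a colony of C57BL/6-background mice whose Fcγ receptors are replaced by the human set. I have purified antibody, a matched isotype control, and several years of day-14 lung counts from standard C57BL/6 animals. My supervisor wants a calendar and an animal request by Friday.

Those old counts cannot set my calendar. Untreated humanized mice can have lower lung burdens than wild-type mice at two weeks, with the gap largely closing by four. Nobody knows why. If I copy day 14, the controls may be so low that a good antibody has little room to show an effect.

First, I will ask for a baseline time course, because the evidence comes from a single laboratory and might partly reflect its colony. That means untreated mice of both strains in one aerosol run, with seven or eight per strain harvested at each of weeks two, three and four. I will take the earliest time when humanized burdens approach wild-type levels and lie well above the detection limit. If only one harvest is funded, I will use day 21, a reasonable default that has not been shown to be the optimum.

Second, antibody exposure has to last. Both arms will get 50 μg intraperitoneally one day before infection and again ten days after. Anti-human antibodies are little reason to finish sooner, since they tend to rise only at four to five weeks.

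Third, I will size the groups from the humanized animals' variability. For 80% power, each needs about 16 × (SD/difference)² mice, with both quantities in log10 colony-forming units. If the SD were 0.4 and I wanted to detect 0.5, that would give 10.24, which I would raise to twelve for six of each sex. A strong antibody might cut counts about tenfold, but ours could do much less.

Finally, I will verify that control burdens left room for the expected reduction and compare anti-human titers at harvest with baseline. Lungs will be the primary outcome, since spleens may still yield nothing at three weeks. Undetectable counts will enter a Tobit model as left-censored at the detection limit.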